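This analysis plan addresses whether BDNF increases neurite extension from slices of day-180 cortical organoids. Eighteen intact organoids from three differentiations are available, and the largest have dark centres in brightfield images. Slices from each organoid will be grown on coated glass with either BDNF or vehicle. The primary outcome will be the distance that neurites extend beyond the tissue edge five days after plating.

All analysed slices will be plated on the day of sectioning, after 1–3 hours of recovery, and both times will be logged. Preparing a floating stock in advance could reduce necrosis, but a few days in suspension can prevent attachment and leave nothing to measure.

Eligibility will depend on a healthy rim. A central hole will not justify exclusion, because dead cores commonly detach while the surrounding ring adheres and sprouts.

Sections will be 200 µm thick and placed on glass prepared with poly-D-lysine and Matrigel. Attachment will be scored at the day-two medium change and reported for each treatment. Lost slices will be recorded as attachment failures, with no length assigned. If losses are frequent, we will review the logged intervals before altering the coating.

On day five, neuronal and astrocytic staining will distinguish neurites from glial processes. We will calculate the BDNF-minus-vehicle difference in mean extension within each organoid, accounting for differentiation batch.

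Support for the recovery window is qualitative. Extending it will require a pilot comparing immediate and postponed plating within one batch.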